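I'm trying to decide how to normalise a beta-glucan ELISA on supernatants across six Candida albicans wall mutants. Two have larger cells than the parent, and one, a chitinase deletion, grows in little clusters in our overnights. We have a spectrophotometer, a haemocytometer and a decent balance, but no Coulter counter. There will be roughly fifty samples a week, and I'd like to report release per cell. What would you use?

I'd normalise to dry weight and report release per mg of biomass as the main result. Larger cells and clusters both distort the relationship between OD and cell number, and per-cell figures can make a big cell look leaky simply because it has more wall.

For fifty samples a week, read OD600 routinely and convert it with a separate dry weight calibration for each strain, using three independent cultures in your assay medium and growth phase. Filter enough for at least 20 mg dry cells (roughly 50 to 100 ml at OD 1) onto dried, preweighed filters, wash with water, and dry at 80°C to constant weight. You'll need a balance reading to 0.1 mg, or else larger volumes.

To get your per-cell figure too, make haemocytometer counts on those same cultures. Sonicate briefly, count at least 300 cells, and use a fixed rule for buds. If the chitinase mutant stays clustered, count each cell body, with calcofluor white to show the septa. Take the ELISA supernatant before sonicating, since that can release glucan.

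If treatments change size or clustering, the calibrations won't hold, so weigh those cultures directly. Total protein after alkaline lysis is a good substitute for small volumes.

Include a medium-only blank, because yeast extract can contribute glucan, and avoid cellulose filters for the supernatants for the same reason.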